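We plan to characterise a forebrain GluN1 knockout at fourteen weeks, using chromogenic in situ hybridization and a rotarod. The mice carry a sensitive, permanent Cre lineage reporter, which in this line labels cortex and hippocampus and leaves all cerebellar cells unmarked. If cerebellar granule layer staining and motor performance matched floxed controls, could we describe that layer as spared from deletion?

A crowded cell layer and a behavioural endpoint can both look healthy with only some neurons working. In Cre-active hippocampus, about half the cells can lack NMDA currents with little sign in either measure, probably because their intact neighbours supply the stain and perhaps sustain the behaviour.

For that to happen, though, some cells must have lost the gene. Your reporter keeps a lasting record of Cre activity, including during development, and the cerebellum is unmarked. It also needs just one recombination event, whereas a knockout needs two, so it tends to overstate deletion.

Yes, you could use the usual interpretation. Process mutant and control sections together, show the staining beside the reporter images, and describe the granule layer as spared. Report the rotarod result as preserved motor performance.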